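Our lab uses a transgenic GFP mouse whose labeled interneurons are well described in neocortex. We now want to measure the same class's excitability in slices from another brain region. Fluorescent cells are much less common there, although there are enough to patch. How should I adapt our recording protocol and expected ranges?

Establish their identity first, because sparse labeling can mark a different cell type that wider ranges will not cover. G42 cells, for instance, are fast-spiking in neocortex but adapting in piriform cortex, at roughly 450 MΩ, 1.0 ms half-width and 70 Hz maximum. Start with 5–10 pA steps, record neocortical controls in the same slices, and stain for the expected marker. Compare your cells with local ones labeled by a broad Cre line. Sparse cells sometimes keep their usual physiology, but let yours represent the class only if they match.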